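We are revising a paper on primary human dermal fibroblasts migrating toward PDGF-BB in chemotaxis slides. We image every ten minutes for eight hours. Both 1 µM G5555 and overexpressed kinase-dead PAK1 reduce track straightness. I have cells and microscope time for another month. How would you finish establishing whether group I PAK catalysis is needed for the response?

A cell with inhibited PAK still contains PAK that binds GTPases and other partners. In fibroblasts, it seems to gather as a scaffold and generate excessive PI3K signalling, which may overwhelm an external cue. Your drug and mutant could agree for this reason, and dampening PI3K can bring gradient-induced persistence back. The mechanism is unproven, experience differs among labs, and some cancer lines respond with less phospho-AKT, so test it in your cultures.

1. Compare G5555 with vehicle at your usual dose and timing. Quantify phospho-AKT relative to total AKT, measure spreading, and count cortactin rings in at least 100 cells per replicate. More phospho-AKT, more rings or changed spreading would be a warning. Proceed even if phospho-AKT falls, because PIP3 could still be raised locally.
2. Set up the central experiment with vehicle, G5555, 10 µM LY294002 and both drugs. Add them an hour before tracking, and run every condition with and without the gradient.
3. Over equal durations, compute persistence = net displacement/path length. For each treatment, response = persistence with gradient − persistence without. Examine speed and gradient alignment separately, as they may not recover.
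4. Make sure cells still respond in LY294002 alone, or the test tells you nothing. Then compare the drop from vehicle to G5555 with the drop from LY294002 to both drugs.
5. Repeat the first measurements under co-treatment to show that excess signalling is suppressed. Confirm continued PAK inhibition, for example by blotting for its autophosphorylation, and adjust doses if necessary.
6. If time permits, deplete PAK1 and PAK2, with and without G5555. An effect of inactive PAK should be missing after depletion alone, and depletion should blunt the drug's effect.

Complete rescue means the response can operate without PAK catalysis when PI3K is inhibited. Partial rescue implicates PI3K in some of the defect. A deficit remaining against LY294002 alone, with suppression verified, supports a direct requirement but does not establish it. Mention in the paper that LY294002 is imperfectly selective and that PAK may have other direct roles.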